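Dear Mira,

Three extra bases in a bacterial gene's repeat leave its reading frame intact and add just one amino acid. Even so, the enzyme can lose all detectable activity, and nobody knows why. Calling every in-frame gene active overcounts working enzymes, because a prerequisite has been mistaken for the finished result.

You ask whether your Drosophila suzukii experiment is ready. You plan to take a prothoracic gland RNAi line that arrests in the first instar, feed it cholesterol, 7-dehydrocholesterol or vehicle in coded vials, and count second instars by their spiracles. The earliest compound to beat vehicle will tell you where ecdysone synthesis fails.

Your count also certifies success at the first hurdle, with one molt as your reading frame and full development as your working enzyme. In D. melanogaster, either precursor can take most larvae with a broadly impaired pathway over that hurdle, probably thanks to leftover enzyme. I suspect yours could do likewise, falsely implicating cholesterol supply.

Please revise it, since second instars alone cannot place the fault. Add ecdysone and any late intermediates available. Stage everyone just before normal larvae pupariate, and compare third-instar fractions with ecdysone's. Larvae stalling after one molt on cholesterol, but advancing on ecdysone, would confirm my suspicion. Read a sharp step as a limiting reaction and a gradient as possible general weakness. Reserve the supply explanation for essentially normal development on cholesterol.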